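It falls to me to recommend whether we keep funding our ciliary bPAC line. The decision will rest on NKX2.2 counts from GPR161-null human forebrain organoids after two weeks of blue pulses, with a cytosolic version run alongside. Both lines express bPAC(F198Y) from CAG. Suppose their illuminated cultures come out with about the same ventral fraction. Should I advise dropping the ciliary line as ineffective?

I should not drop it on that evidence. Chronically lit, strongly expressed cytosolic bPAC dorsalises these organoids too, so matching counts are compatible with both enzymes working. I need to treat the cytosolic line as a second intervention. For each construct, I will subtract the lit NKX2.2-positive fraction from that of its own dark cultures. I will also light the parent without bPAC, since a cytosolic fraction below the parent's shows that the supposed control is active. If the ciliary line loses ventral cells relative to its dark cultures, I will recommend keeping it.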